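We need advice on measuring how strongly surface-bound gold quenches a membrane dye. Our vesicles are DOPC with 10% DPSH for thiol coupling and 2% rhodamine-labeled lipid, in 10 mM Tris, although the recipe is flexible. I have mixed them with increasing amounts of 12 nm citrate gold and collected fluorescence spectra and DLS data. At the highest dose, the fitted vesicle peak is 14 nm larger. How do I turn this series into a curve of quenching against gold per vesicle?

The natural first move is to plot fluorescence against added gold, assuming it all binds. Here, most is probably free. DPSH's phosphate makes the vesicles negative, so they repel citrate gold before bonds form. Free gold still absorbs light, which can masquerade as quenching.

1. Reopen the DLS files. A reduced Z-average, broader distribution and separate small peak indicate failed attachment, even with your 14 nm shift.
2. Most importantly, rebuild the vesicles to be positive. Start from 65:25:10 DOPC, DOTAP and DPSH by mass, retain your dye, and verify the zeta potential.
3. Combine 100 µL of 3 mg/mL vesicles with 220 µL of stirring colloid (about 1 mM gold atoms) for two hours at room temperature, then vary that ratio.
4. Accept samples with an increased Z-average, polydispersity around 0.2 or below, and neither free gold nor aggregates. Seek a plasmon red shift and reduced zeta potential too.
5. Correct fluorescence for gold absorbance, then plot it against loading. Call that loading nominal, because DLS does not measure coverage.

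Run a DPSH-free control before attributing attachment to sulfur, since DOTAP binds gold as well.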